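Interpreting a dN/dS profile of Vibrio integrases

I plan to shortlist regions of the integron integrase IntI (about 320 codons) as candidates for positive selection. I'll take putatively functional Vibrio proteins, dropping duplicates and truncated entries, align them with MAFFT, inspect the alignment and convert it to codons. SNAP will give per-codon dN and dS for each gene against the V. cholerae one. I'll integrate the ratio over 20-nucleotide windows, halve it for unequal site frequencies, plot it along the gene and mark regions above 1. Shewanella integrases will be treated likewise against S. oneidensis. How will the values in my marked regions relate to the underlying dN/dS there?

I first need to know what is being divided. SNAP's whole-gene dN and dS are normalized by available sites and corrected for multiple hits, but its codon-by-codon output tallies synonymous and nonsynonymous changes. Coding sequence has roughly three nonsynonymous sites per synonymous site, so neutral evolution gives a count ratio near 3. Halving leaves about 1.5, and a true dN/dS of roughly 0.7 would reach the threshold. Halving already normalized rates would instead understate them twofold, but with the per-codon tallies I expect inflation.

Next I consider the denominator. Integrases from different Vibrio species, and likewise Shewanella species, can be diverged enough for synonymous sites to approach saturation. Observed synonymous differences then stop accumulating while amino acid differences continue, particularly in loosely constrained loops and termini. This could inflate the ratio severalfold for distant pairs, though little for close ones.

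Then there is the window. Twenty nucleotides is under seven codons, with only about five synonymous sites. A pair with one synonymous difference where three were expected has its ratio tripled, and a pair with none has an undefined ratio. Adding sequences helps less than it seems, because comparisons against one reference repeatedly count the same ancestral changes. With roughly 48 non-overlapping windows, marking those above 1 preferentially picks the ones where chance lowered the denominator or raised the numerator. Even an unbiased estimator would overstate the truth in windows chosen this way.

I therefore expect the marked values to overestimate the underlying dN/dS, often considerably, and many or all of those regions could really be below 1. They may simply be less constrained parts of a conserved enzyme. I would treat the plot as descriptive and build the shortlist with tree-based codon models, such as codeml M8 against M8a or FEL, after screening for recombination and restricting the analysis to groups without synonymous saturation.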